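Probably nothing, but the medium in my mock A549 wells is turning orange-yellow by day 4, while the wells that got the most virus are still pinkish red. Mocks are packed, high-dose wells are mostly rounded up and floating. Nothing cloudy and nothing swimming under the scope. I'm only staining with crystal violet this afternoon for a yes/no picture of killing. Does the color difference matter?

No, the color difference is just what you'd expect, so go ahead and stain. Packed A549 cells produce enough acid by day 4 to turn phenol red orange-yellow, while the high-dose wells have few active cells left and stay pinkish red. With clear medium and nothing under the scope, there's no reason to suspect contamination.

Pipette gently against the wall when you wash and fix, because overgrown mock monolayers can peel off as a sheet and look like killing.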